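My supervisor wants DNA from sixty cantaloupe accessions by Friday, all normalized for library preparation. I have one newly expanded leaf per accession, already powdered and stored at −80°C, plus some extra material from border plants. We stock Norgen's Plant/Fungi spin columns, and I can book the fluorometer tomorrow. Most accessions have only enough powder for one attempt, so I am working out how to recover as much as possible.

I should run the ten-minute lysis at about 25°C, with every other step unchanged. The printed 65°C incubation can lower recovery from young melon leaves in this CTAB kit. Released DNA only counts if the column captures it, and heat may free mucilage that gets in the way. Going unheated should give me something like 1.5-fold more. The mechanism is unconfirmed and the support comes from a single lab, so I will split the border-plant powders evenly, try each temperature, and compare fluorometer yields before committing the accessions.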